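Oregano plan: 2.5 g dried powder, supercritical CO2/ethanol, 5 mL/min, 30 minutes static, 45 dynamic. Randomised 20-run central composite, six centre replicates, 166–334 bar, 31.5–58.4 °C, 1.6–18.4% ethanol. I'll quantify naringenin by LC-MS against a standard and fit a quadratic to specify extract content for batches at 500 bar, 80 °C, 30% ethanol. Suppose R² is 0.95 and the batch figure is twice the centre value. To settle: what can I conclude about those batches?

The design centres on 250 bar, 45 °C and 10% ethanol, with coded steps of about 50 bar, 8 °C and 5%. The batch settings therefore lie at roughly +5, +4.4 and +4, whereas no run went beyond 1.68 on any axis.

Could the quadratic still hold there? An R² of 0.95 describes fit within the tested region, and the centre replicates measure repeatability. At the batch settings, errors in the squared and interaction coefficients are multiplied roughly 16–25 times. The chemistry may change too. Naringenin recovery can plateau as the powder is exhausted, while 30% ethanol may extract more bulk material and lower naringenin per gram of extract.

The doubled figure is therefore an unsupported extrapolation, and true content could even fall below the centre value. I cannot specify those batches from this model. I need to run about three independent extractions at 500 bar, 80 °C and 30% ethanol, measure extract mass and naringenin, and base a provisional specification on those results.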